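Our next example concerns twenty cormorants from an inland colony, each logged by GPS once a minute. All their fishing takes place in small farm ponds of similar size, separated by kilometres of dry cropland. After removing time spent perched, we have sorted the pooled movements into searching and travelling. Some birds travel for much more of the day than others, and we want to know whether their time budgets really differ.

When would we distrust this result? We would worry if animals searched loosely around patches as well as tightly inside them, since a single search state can leave broad searching counted as travel. That would call for comparison with a three-state model. But look at where these birds fish. A small pond confines search to one scale, and a cormorant cannot hunt over the surrounding wheat. So keep the pooled two-state hidden Markov model, check the decoded maps as usual, and compare each bird's proportions. The extra travel can be read as travel.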